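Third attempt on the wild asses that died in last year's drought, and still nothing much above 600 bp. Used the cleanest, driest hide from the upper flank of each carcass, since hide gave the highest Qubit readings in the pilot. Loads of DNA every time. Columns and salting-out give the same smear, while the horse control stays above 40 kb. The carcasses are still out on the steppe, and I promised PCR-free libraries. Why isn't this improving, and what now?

It isn't improving because the DNA is almost certainly already broken in the hide. Two methods give the same smear and your horse control is intact, so a fourth extraction won't help. The upper flank takes the most sun and heat, and Qubit counts short and microbial DNA too, so the pilot selected for quantity alone.

I'd go back and sample different tissues:

- Petrous bone is the best bet for a high proportion of ass DNA. Bring back the skull or temporal bone if permits allow.
- Tooth roots still in the jaw come next, followed by dense cannon bone.
- Sheltered tissue that dried quickly, such as lower leg tendon or a shaded ear, is worth comparing. Avoid anything that lay in damp soil or decomposition fluids. If dried deep muscle remains, freeze some at −20 °C without ethanol, taking extra as yields are low. It can keep longer DNA than skin in mummified dolphins, but that varies and may not hold for asses, so check it against your hide on a gel.

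Keep samples dry on silica, then freeze them. Remove the bone surface, powder 50 to 100 mg at low speed, and digest in 0.5 M EDTA with proteinase K before silica purification. Discarding a 15 to 30 minute predigest reduces contamination. Compare tissues from three carcasses, choosing on fragment size and the percentage mapping from a few million reads.

Bone may be just as short, but PCR-free is still possible, because Illumina inserts are only about 350 bp. Try 500 ng to 1 µg of your existing extract in a ligation kit such as KAPA HyperPrep, with full-length indexed adapters and no shearing. Adjust the bead cleanups to retain short inserts, and quantify by qPCR, since damaged DNA converts poorly. Do this first, as good yield and mapping could save you the trip, although I'd collect soon if scavengers or snow threaten access.

If yields are too low, use single-stranded libraries or a few PCR cycles and remove duplicates. That is fine for most population genomics, but warn your collaborators now, especially if anyone expects long reads.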